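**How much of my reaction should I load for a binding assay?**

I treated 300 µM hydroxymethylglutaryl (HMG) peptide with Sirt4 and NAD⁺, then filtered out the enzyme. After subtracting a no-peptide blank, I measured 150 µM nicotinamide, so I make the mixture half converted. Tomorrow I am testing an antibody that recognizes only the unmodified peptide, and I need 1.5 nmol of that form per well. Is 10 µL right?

**Best answer**

You will probably need nearer 25 µL. HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified, so only about 40% of the nicotinamide represents product. Your blank cannot catch this, because the extra hydrolysis needs the peptide.

Provisionally, you have 0.4 × 150 = 60 µM unmodified peptide, with 240 µM still carrying HMG. Loading 10 µL would deliver just 0.6 nmol.

That factor rests on little evidence and may shift with sequence or conditions, so measure the product before loading. Mix an aliquot with an equal volume of 0.5% trifluoroacetic acid, and do the same with your starting mixture if you kept some. Quantify both peptide forms against standards by reverse-phase HPLC or LC-MS, allowing for the twofold dilution. Substrate lost should match product gained, unless your filter retained peptide. The volume to load in µL is then 1,500 divided by the product concentration in µM.

For future batches, record f = product formed / blank-corrected nicotinamide, using unfiltered samples. Under the same conditions, f × nicotinamide estimates your yield.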